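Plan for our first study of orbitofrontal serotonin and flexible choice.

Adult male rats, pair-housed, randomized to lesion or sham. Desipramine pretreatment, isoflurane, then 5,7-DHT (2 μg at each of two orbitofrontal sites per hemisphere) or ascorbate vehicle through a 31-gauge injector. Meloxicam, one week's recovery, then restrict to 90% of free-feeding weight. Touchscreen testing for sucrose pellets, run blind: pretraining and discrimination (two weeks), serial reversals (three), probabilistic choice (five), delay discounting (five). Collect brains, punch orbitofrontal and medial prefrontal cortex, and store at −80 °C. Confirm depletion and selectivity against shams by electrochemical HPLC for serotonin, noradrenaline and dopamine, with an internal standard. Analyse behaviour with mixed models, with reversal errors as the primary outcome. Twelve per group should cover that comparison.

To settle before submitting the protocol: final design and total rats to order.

The number of rats depends on whether the final HPLC can support the behavioural claim, so I will start there. It measures transmitter in the punch on the day of death. One week of recovery plus fifteen of testing puts that at about week sixteen, whereas the primary outcome, reversal errors, comes from weeks four to six.

That gap matters with a small, local 5,7-DHT lesion. The toxin destroys terminals but largely spares the raphe cell bodies, and serotonergic axons can sprout back over weeks to months. Serotonin in regrown fibres gives the same peak as serotonin in fibres never damaged. A nearly normal value could therefore mean either a failed lesion or a good one that recovered, leaving a null reversal result uninterpretable. Early spread into medial prefrontal cortex could also have faded, making the lesion look more selective than it was. As this is a first study, there is no local time course to settle either question.

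Other concerns seem weaker to me. Desipramine protects noradrenergic terminals, and both noradrenaline and dopamine are being measured. Shams share the injector damage, ascorbate, anaesthesia, meloxicam and food restriction. Chromatographic separation and the internal standard should handle interfering compounds and extraction losses. The fixed task order could colour the later tasks, but reversals come first, so I would leave the sequence alone.

I would order 36 rats, keeping the 24 as planned and adding one tissue cohort of six lesioned and six sham animals. Give these the same surgery, feeding and testing, then collect their brains at week six, as reversals end. Six per group is a rough estimate, but should reveal the large depletion needed, and strong depletion then would make it very likely throughout reversals. If the week sixteen tissue shows recovery, the later tasks would reflect a waning lesion. I cannot predict how much regrowth will occur, but I am fairly confident that the risk justifies twelve more animals.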